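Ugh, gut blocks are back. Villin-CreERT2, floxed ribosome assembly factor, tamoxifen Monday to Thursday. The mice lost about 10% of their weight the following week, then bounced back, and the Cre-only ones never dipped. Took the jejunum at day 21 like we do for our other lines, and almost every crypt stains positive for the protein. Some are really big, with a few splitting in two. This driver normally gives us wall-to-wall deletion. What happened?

Most likely the deletion worked, and the gut replaced the mutant cells with escapers. Crypt cells can't keep dividing without making ribosomes, so the few stem cells that kept an intact allele take over within a couple of weeks. Weight loss and recovery fit that, and big, splitting crypts are typical of regeneration. Your Cre-only mice argue against tamoxifen or Cre toxicity.

Next time, collect at about 1, 3 and 5 days after the last dose, with controls alongside. The best window is probably just before the weight drops. Stain Swiss rolls for your protein, Ki67, cleaved caspase-3, p53 and OLFM4. I'd expect negative crypts that stall or die, followed by expanding positive patches. Weigh daily, and avoid simply adding more tamoxifen, since fewer escapers could make it lethal.

Poor recombination of this allele or an antibody recognizing something else, such as a truncated product, is less likely. The early samples will separate these, so save isolated crypts for recombination PCR. Strong deletion that later fades means repopulation, little deletion throughout means an inefficient allele, and deleted DNA with persistent staining points to the antibody or a stable protein.

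If the window is too narrow, treat organoids with 4-hydroxytamoxifen and follow them daily. Keep the day 21 blocks, as they document the recovery.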